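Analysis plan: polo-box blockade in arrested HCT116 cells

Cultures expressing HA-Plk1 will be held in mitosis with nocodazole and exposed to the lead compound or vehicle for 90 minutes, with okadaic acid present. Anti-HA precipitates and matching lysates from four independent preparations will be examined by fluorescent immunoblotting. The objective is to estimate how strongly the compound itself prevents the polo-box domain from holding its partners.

Scoring BubR1 loss is conventional but can exaggerate blockade: roughly half may disappear without competition despite both additives, probably because Plk1 inhibition reduces Cdk1 priming. Our endpoint will therefore be phosphorylated PBIP1/CENP-U, which Plk1 primes itself. After background subtraction and normalization to bait, apparent inhibition will equal 1 − (compound / vehicle). Declining input phospho-PBIP1 will prompt shorter treatment. A verified compound-resistant bait that still binds phosphopeptide will run alongside, with its losses classed as indirect or off-target. Because laboratories report conflicting results, we will also check BubR1 on that bait.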